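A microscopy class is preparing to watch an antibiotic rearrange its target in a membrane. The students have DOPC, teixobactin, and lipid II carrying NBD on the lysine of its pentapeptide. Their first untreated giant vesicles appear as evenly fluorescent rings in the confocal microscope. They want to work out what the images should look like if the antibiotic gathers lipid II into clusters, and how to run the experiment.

Start with the source of the light. The microscope sees only NBD, so brightness above background roughly follows the local density of probe. If a fraction f of the probe lies within a fraction a of the surface, its density there relative to the rest is R = [f/a] / [(1 − f)/(1 − a)]. An even distribution has f = a and R = 1. Recruitment into clusters makes f exceed a, producing bright patches.

This reports on native lipid II only if the ligand also recruits the labelled molecule. When a ligand engages the pentapeptide, a dye on the lysine may obstruct binding or assembly, leaving R near 1. Such ligands call for a label at the far end of the tail. Here, however, the ligand is teixobactin, which binds the pyrophosphate and sugar region and leaves the stem free in membranes. The students' probe is suitable, and the procedure follows.

1. Patches need a dim, even background, so electroform DOPC vesicles with about 0.4 mol% probe in 300 mM sucrose.
2. Vesicles must settle intact, so add them to teixobactin in 300 mM glucose on BSA-coated slides.
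3. Unevenness must be attributable to the antibiotic, so prepare untreated vesicles alongside them.
4. Excite both at 488 nm with identical settings, and look for patches found only after treatment.
5. Clustering depends on the amount of ligand, so titrate around the minimum inhibitory concentration.
6. Membrane charge can alter assembly, so repeat in 1:1 DOPC/DOPG, with and without 1 mM calcium, before drawing physiological conclusions.

Read the patches as lipid II clustering. Since R describes only where the probe lies, it proves neither oligomerisation of the antibiotic nor a killing mechanism.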